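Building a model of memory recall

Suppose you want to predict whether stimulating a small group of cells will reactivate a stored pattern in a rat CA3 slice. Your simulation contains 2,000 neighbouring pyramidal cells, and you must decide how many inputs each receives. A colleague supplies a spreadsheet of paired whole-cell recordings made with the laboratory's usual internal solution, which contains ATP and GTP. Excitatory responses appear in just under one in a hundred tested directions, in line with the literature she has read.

The usual approach is to enter the detection rate as the connection probability, but the recording itself may have hidden most connections. Pipettes advancing under positive pressure spill solution, and its ATP and GTP may suppress transmission before recording starts. Agreement with the literature offers little protection, because similar solutions can share the bias.

Use about 0.05 per ordered pair, the rough level to expect without nucleotides or without pipettes, and treat it as a probable underestimate. Mean input number is p × (N − 1), so each model cell receives about 100 inputs instead of 20, which could decide whether recall succeeds. Repeat the simulation from 0.01 to 0.15. The upper value reflects anatomical contacts, not all of which are synapses.

The size of the masking is uncertain, and the spill mechanism is unproven. If your prediction changes across the range, ask for standard and ATP/GTP-free recordings interleaved in separate, matched slices, with roughly 500 directions each. Compare the detected fractions, allowing for clustering by animal, before claiming that CA3 is too sparse for recall.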